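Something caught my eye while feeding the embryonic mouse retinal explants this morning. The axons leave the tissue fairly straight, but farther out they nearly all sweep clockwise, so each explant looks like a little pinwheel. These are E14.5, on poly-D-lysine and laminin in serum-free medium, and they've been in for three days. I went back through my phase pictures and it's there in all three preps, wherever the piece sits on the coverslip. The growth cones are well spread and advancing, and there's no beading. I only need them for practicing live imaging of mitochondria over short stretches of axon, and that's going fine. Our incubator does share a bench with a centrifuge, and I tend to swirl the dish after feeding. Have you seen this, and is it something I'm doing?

That's a known, normal behavior of retinal axons on flat substrates, and it isn't something you're doing. Heacock and Agranoff described clockwise outgrowth from goldfish retinal explants in 1977, and the same handedness appears in cultures of mammalian neurons. With well spread, advancing growth cones and no beading, your explants sound healthy.

The bias seems to come from the growth cone itself. Its filopodia rotate with a consistent handedness, driven by actin and myosin, and against a flat adhesive surface that translates into a slight, steady turn. The turn accumulates with distance, and axons that bundle together follow one another, which fits your straight start and sweeping ends.

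Your own pictures argue against the swirling and the centrifuge. Swirling would push axons along the flow around the dish, so the pattern would depend on where each piece sat, whereas you have a pinwheel centered on every explant. Vibration has no obvious way to produce the same handedness in three preps. You don't need to move the incubator or change the coating or medium, though keep any swirling gentle so the pieces stay attached.

For the mitochondria, just carry on. If you make kymographs, trace the axon with a segmented line about three to five pixels wide in Fiji, so the curve doesn't carry mitochondria off the line and make their runs look short. Pick isolated axons at a similar distance from the tissue, and take a quick low-power picture of each field, since it's easy to lose track of which direction is anterograde once an axon has curved around. If the pinwheel ever looks counterclockwise on another microscope, that will most likely be because you're viewing it from the other side or the camera is mirroring the image.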